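Partial digestion of a nematode larva is meant to let antibodies through its cuticle to the cells within. For unknown reasons, some strains need much longer than others. Stop too early and the animal remains sealed, so that a protein can be present and yet go unstained.

Transporter researchers face something similar when modifying a cysteine on the inner side of a cell membrane. Even abundant reagent may inhibit binding only weakly until enough detergent lets it in. In both fields, what you add to the tube can greatly exceed what the target meets.

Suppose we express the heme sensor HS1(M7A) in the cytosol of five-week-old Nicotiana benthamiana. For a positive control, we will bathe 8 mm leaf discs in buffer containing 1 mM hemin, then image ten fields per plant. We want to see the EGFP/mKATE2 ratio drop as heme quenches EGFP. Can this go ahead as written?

Once again, we know the concentration only on the outside of a barrier, and a shortfall inside would pass for insensitivity. Hemin is our antibody or modifying reagent, the sensor is our buried target, and the leaf surface and cell membranes separate them. We could end up rejecting a good sensor.

Such baths can leave the ratio unchanged, reportedly even at 2 mM. Poor uptake is probable but unproven, and experience differs between labs, so check your own discs. Unlike the transporter researchers, we have no tested detergent recipe.

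So let the plant change its heme for us. Beside the hemin, run the precursor 5-aminolevulinic acid at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for 24 dark hours. A drop with precursor alone points to failed hemin delivery. Then inhibit synthesis in separate discs with 125–500 µM gabaculine for 24 hours, and look for the ratio to climb above mock.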